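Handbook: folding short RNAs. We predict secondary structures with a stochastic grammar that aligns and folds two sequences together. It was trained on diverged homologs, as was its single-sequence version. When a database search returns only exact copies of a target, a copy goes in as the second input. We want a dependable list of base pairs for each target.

1. Fold these targets with the single-sequence grammar. The pairwise model can overcall pairs in identical inputs, apparently because it learned that conservation signals pairing, and copies conserve even loops.
2. Keep the copy run only as a control. Expect unchanged sensitivity (correct/reference pairs) but lower positive predictive value (correct/predicted pairs), perhaps by up to ten points.
3. Check both metrics on known structures folded alone and against themselves, because evidence across models is thin. More predicted pairs with flat sensitivity means your model overcalls.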